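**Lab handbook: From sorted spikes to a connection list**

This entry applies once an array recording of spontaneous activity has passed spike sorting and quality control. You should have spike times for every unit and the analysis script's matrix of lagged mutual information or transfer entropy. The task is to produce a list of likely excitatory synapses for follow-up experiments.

Split the top scores by correlation sign before interpreting them. Both measures reward anticorrelated pairs, which can be plentiful even among excitatory neurons and are usually unconnected.

1. For precise timing with variable delays, locate each pair's cross-correlation peak using roughly 1 ms bins, and work at that lag. Otherwise, choose a lag by simulation. The wrong lag can turn a real synapse negative.
2. Count bins where both source and lagged target fire (n11), neither fires (n00), or only one fires (n10, n01). Require n11·n00 > n10·n01, and log the fraction of top scorers rejected. This usually matters most, because negative pairs drive up the threshold.
3. Apply the power that minimizes skewness, so extreme scores do not dominate.
4. Regress on mean source output score times mean target input score, excluding the pair. Keeping the residuals removes background coordination.
5. Divide by sqrt(max(v, median v)), where v multiplies the source's outgoing and target's incoming residual standard deviations. This evens out noisy units.
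6. Check yield at fixed precision in matched simulations, because support is limited to models and combining step 1 with the rest is untested.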